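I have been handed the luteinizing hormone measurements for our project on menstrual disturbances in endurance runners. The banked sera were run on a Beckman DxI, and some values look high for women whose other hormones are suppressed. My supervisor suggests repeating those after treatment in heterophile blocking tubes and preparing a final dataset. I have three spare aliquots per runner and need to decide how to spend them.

My instinct is to overwrite the old values with the repeats, but that assumes the tubes can only remove signal. With Beckman LH they can add it. I should expect little movement in most sera and false jumps of roughly 2- to 40-fold in a fair minority. I could easily mistake those for ovulatory surges.

That means I need time on a Roche Cobas, where treatment should leave ordinary sera essentially unchanged. I'll send the first aliquot there untreated. I'll split the second into treated and untreated portions for both analyzers, and save the third for unresolved disagreements.

An average correction won't work, because the damage is so uneven. I'll plot individual treated/untreated ratios on a log axis, count doublings and halvings, and flag changes beyond 2.8 times the replicate coefficient of variation. Any increase seen only on Beckman stays out of the dataset. A drop to the Roche level, after allowing for platform bias, would suggest true interference.

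Little is known about how often this happens in adults, so I'll also treat several clean sera with our tubes.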